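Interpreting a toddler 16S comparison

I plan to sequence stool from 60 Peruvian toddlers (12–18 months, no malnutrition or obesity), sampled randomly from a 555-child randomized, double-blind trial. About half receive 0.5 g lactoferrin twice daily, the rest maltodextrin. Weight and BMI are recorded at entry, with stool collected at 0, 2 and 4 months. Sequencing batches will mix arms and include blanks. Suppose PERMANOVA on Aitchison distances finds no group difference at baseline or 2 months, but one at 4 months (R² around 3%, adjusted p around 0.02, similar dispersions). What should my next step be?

My first question is whether the groups could have differed in starting body size, since a subset of 60 can be imbalanced by chance. To explain this result, the imbalance would need to be substantial and to affect the microbiota at four months while leaving no detectable trace earlier. With randomized allocation, random subsampling and neither malnutrition nor obesity, I think that is unlikely. The recorded weight and BMI allow a quick sensitivity check.

I also wonder whether 3% is too small to trust. With 60 children, chance alone gives roughly 1.7%, so the effect is modest, but that is reasonable given how much toddlers differ. Mixed batches and similar dispersions make a technical or spread-related explanation unlikely.

I would read this as evidence of a small lactoferrin-associated compositional shift at four months, and next identify which taxa contribute. I would fit a composition-aware differential abundance model, such as mixed models on centred log-ratios, with a child random effect, a treatment-by-visit term and false discovery rate control. That interaction tests directly whether the arms diverged over time, which separate visit p-values cannot establish. The shift may be spread across many taxa, and I would confirm any leading candidates by qPCR in other children from the trial.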